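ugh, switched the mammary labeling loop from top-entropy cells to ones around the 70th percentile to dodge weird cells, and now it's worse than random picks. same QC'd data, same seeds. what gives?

Moving to the 70th percentile is almost certainly what did it. A moderate percentile feels like a safe compromise, but it can lose to both top entropy and random. Entropy is often very skewed, so that rank can land on cells the model already gets right. You probably end up with a narrow slice of easy cells, losing both the hard cases and the coverage that random picking provides. After QC, many of the weird ones may be rare types or real boundary cells.

To confirm, plot the entropy histogram with your picks marked, count picks per type, and check how often the model already predicted their labels. If they are nearly all correct, they are teaching it little. If they are mostly one or two types, poor coverage is hurting too.

I'd go back to the highest-entropy cells. If batches look redundant, spread them out: take the highest 5% by entropy, cluster them into as many groups as you need cells, and pick the most uncertain from each, keeping about 20% of picks random. Compare this, or any softer cutoff such as the 95th percentile, with plain top entropy and random on your existing seeds before adopting it.

Handle weird cells by inspecting 20 or so directly. Full basal and luminal programs together with high counts suggest doublets, while strong Fos, Jun and heat shock expression suggests dissociation stress. Filter confirmed junk and add a skip option. If diffuse predictions still dominate, rank by the smallest gap between the top two probabilities instead.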